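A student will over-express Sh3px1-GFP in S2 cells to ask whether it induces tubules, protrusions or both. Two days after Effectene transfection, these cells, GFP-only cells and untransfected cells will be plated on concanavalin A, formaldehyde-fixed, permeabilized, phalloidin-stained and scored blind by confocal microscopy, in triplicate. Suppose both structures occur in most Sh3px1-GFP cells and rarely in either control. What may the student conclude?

The first consideration is whether S2 cells make these structures anyway, or in response to handling. On concanavalin A they usually spread into fairly smooth discs. Spontaneous or transfection-induced protrusions would need to occur in most cells to explain the result, and phalloidin would reveal them in the controls. Their rarity in both controls dismisses that explanation.

Another membrane-bending protein might produce similar structures when over-expressed. That would limit a claim that the activity is unique to Sh3px1, but the student is asking only whether Sh3px1 induces them. A shared activity would leave that answer unchanged.

Tubules need slightly more care because the fusion protein is also their label. Soluble GFP and phalloidin do not reliably outline internal membranes, so Sh3px1-GFP could be decorating tubules that go unseen in controls. For this to be the whole explanation, ordinary cells would need to contain a comparable set of tubules that the protein coats without appreciably remodelling. Some decoration is plausible, but Sh3px1 belongs to the SNX9 family of membrane-tubulating BAR proteins, and the accompanying protrusions show that it changes cell shape here. Active tubulation is therefore the likelier reading, although the control counts support it less directly.

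The student may conclude that over-expressed Sh3px1-GFP induces protrusions and produces Sh3px1-coated tubules in S2 cells, so the answer is both. An independent membrane marker in all groups would establish how many of those tubules are newly formed. The experiment does not show that endogenous Sh3px1 is required for either structure, or that the two arise by the same mechanism.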